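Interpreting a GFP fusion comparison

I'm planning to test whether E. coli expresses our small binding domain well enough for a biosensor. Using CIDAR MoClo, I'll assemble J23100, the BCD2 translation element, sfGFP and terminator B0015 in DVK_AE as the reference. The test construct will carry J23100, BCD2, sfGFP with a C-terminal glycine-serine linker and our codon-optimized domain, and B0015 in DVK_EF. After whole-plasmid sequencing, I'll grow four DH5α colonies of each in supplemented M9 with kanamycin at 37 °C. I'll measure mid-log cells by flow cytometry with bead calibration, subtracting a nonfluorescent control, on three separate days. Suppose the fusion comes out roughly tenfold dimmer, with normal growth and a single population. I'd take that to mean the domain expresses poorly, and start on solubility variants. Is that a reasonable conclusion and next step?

A tenfold drop can be assigned to the domain only if the constructs otherwise drive expression equally. Several alternatives look unlikely. BCD2 and the shared sfGFP start should keep translation initiation similar, and sequencing excludes assembly errors. Normal growth and a single population argue against severe burden or a subpopulation that has lost expression. Bead calibration and background subtraction make a measurement artefact of that size improbable.

The vectors are harder to dismiss. DVK_AE and DVK_EF share an origin and resistance marker, but they use different assembly junctions. Your reference promoter will follow the A fusion site, whereas your test promoter will follow the E site. J23100 is a minimal promoter that begins essentially at its minus 35 element, so those differing bases sit beside a region that RNA polymerase contacts. They can alter transcription even though the named promoter is identical. The downstream junction differs too, although it matters less beyond the terminator. I cannot say that context would explain the whole tenfold gap, but it could contribute substantially, and it would reproduce across every colony and day.

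There is also a gap between dim fluorescence and poor solubility. Superfolder GFP folds robustly and is translated first here, so it can remain fluorescent when its partner misfolds. A real loss of signal could reflect aggregation, but it could also come from an unstable transcript or degradation triggered by the new C terminus. Solubility variants might fix neither of those.

I would not yet draw that conclusion, because there is a real risk of blaming the domain for a promoter effect. I am confident the comparison is confounded, though unsure by how much. Build the fusion in DVK_AE with the same promoter part as the reference. If it remains much dimmer, run an anti-GFP blot on total, soluble and insoluble fractions. Start on solubility variants if full-length protein accumulates in the pellet, whereas scarce or cleaved protein would point toward expression or stability.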